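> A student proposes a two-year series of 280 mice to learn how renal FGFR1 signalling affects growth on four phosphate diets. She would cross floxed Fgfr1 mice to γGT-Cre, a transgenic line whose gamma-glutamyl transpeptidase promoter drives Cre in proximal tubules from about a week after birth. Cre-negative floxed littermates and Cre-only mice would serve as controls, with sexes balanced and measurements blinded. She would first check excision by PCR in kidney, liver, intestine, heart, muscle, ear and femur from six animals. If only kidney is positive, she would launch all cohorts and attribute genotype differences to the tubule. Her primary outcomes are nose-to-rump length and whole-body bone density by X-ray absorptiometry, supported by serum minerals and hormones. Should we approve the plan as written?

The controls deal well with two familiar problems. Cre-only mice cover Cre toxicity and the transgene insertion site, while floxed littermates cover the modified allele and family background. Neither reveals Fgfr1 deletion outside the kidney, because that requires both alleles together. The attribution therefore rests on seven tissues representing the whole mouse.

Widespread leakage or germline deletion should show up in ear, muscle or liver, so her panel handles those. A restricted patch of Cre activity is different. Promoter fragments in transgenes can be active in unexpected places, and even brief embryonic expression leaves a permanent deletion. Postnatal onset in the kidney does not exclude that.

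Would any unsampled site matter for these outcomes? Nose-to-rump length is essentially skull plus spine, and both contribute heavily to whole-body bone density. Her only skeletal sample is femur. Limb bones arise from lateral plate mesoderm, vertebrae from somites and much of the skull from neural crest, so a clean femur cannot clear the others. FGFR1 is known to act in axial and craniofacial development, and deletion there could directly shorten the animal or alter its bone. Brain and pituitary are also missing, and deletion there could change feeding or growth hormones.

Serum results would not settle the matter, since a real renal mineral change could coexist with an independent skeletal defect. Even a diet interaction could arise because abnormal bone responds differently to phosphate. I do not know that this line is active at those sites, and it may well be clean. But the proposed check could pass while missing the very structures she measures, and the error would affect all 280 mice.

I would approve once the validation is extended. In the same six animals, she should test excision in vertebrae with their discs, skull, hypothalamus and pituitary, each dissected separately so that a small positive population is not diluted away. If these are negative, she can launch with reasonable confidence. If any is clearly positive, she should change to another tubule driver, preferably an inducible one, before breeding the cohorts.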